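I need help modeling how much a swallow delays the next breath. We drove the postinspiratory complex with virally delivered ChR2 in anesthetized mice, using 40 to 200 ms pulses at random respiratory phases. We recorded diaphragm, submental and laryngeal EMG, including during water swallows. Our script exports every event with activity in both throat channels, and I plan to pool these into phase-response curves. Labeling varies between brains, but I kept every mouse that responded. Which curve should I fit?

Before fitting anything, establish which exported events are swallows. Weakly and asymmetrically transfected mice can produce bursts in both throat channels that lack swallow coordination. Pooling them would attribute their effect on breathing to swallowing.

First, add a column for laryngeal peak time minus submental peak time, checking that water swallows are positive. Next, record whether each burst extends past light offset, and estimate the slope of burst duration against pulse duration per mouse and pattern.

Build the swallow curve from submental-first events that outlast short pulses and have roughly zero slope. Make a separate atypical curve for clear, larynx-first paired bursts that are bounded by the pulse and scale with it. Mainly laryngeal responses and nonresponses form two further groups. Refit with and without ambiguous trials, and expect few swallows late in expiration.

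Only then choose a curve, allowing for differences between mice. There is little evidence so far on the reversed pattern, so check its association with total labeling and side imbalance blind, and avoid excluding mice by cell count.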